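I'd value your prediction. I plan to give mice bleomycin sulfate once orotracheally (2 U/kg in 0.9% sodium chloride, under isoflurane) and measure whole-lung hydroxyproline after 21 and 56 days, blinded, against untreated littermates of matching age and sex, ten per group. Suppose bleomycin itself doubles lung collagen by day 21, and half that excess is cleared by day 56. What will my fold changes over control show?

You should see about 2-fold over control at day 21 and about 1.5-fold at day 56, with some scatter between mice.

Hydroxyproline tracks collagen, so if control lungs contain one unit, doubling gives two. Clearing half of the extra unit leaves one and a half. Measuring per whole lung keeps oedema and inflammatory cells from distorting the denominator, and age-matched littermates account for normal growth over the eight weeks.

Your controls don't receive the instillation, so I ask myself whether saline and anaesthesia could contribute to the difference. They would have to lay down a substantial amount of collagen that was still there three to eight weeks later. A single small dose of isotonic saline is absorbed within hours and causes at most mild inflammation that settles in days, and brief isoflurane doesn't scar the lung. Any contribution would be tiny beside a doubling. I would read your fold changes as bleomycin-induced fibrosis followed by partial resolution.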